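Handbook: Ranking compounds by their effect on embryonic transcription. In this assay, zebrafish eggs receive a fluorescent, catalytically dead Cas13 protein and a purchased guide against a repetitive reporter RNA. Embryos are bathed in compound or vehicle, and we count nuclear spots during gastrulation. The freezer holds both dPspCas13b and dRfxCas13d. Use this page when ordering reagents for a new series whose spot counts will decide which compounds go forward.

Spots form when Cas13 holds a guide by its direct repeat and the spacer pairs with the reporter. A faulty guide therefore mimics a transcription inhibitor, and dim vehicle controls leave little range for ranking.

1. Identify the free spacer end before ordering. It is 5′ for PspCas13b and 3′ for RfxCas13d, so one order template cannot serve both.

2. Put chemistry only there, because this improves contrast. Use 2′-O-methyl phosphorothioate on three terminal spacer nucleotides. For PspCas13b, 5′ Cy3 works with or without it.

3. Specify a native repeat. Cy3 on the PspCas13b repeat can erase labeling. Little is known about other repeat changes, but this assay window does not require them.

4. Qualify each design in untreated embryos beside unmodified and non-targeting guides, with single-molecule FISH, since a fluorescent guide may be delivered yet inactive.

5. Titrate, then fix the doses. Additional protein tends to help dRfxCas13d but clouds dPspCas13b images.

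6. Rank compounds from protein-channel nuclear puncta relative to vehicle, omitting large nucleolar aggregates because they do not report transcription.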